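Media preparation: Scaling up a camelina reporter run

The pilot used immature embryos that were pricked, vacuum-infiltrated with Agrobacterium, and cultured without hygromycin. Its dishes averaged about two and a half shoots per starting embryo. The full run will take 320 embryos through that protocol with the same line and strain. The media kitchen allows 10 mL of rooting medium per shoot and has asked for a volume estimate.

1. Scale the measured yield directly: 320 × 2.5 gives 800 shoots, requiring 8 L. The pilot followed the production protocol, so its average is the right basis.
2. Make no adjustment for the bacteria. Forecasts can fall short when a pilot skips inoculation, which can boost shoot formation in pricked camelina embryos. This pilot included both pricking and infiltration, so adjusting would count their effect twice.
3. Confirm the volume with the kitchen once shoots are elongating, to allow for ordinary variation between runs.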